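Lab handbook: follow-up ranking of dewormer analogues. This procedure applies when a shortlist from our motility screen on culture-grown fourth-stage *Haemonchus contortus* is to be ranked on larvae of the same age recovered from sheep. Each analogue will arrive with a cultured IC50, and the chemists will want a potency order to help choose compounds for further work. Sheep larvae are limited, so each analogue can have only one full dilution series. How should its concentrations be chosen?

Pilot every analogue up to about 300 times its cultured IC50, and let the sheep larvae determine its final range. Host-reared heartworm larvae are over a hundredfold less sensitive to moxidectin than cultured ones. If anything comparable occurs here, the screening dilutions could leave every analogue looking equally inactive.

1. Set aside a few sheep larvae and age-matched cultured larvae for each compound. Do this even when the cultures look vigorous. Cultured heartworms move for weeks despite being stunted, and I suspect that their poor development is what makes them so sensitive.

2. Prepare matched vehicle and 1, 10, 100 and about 300 times each analogue's cultured IC50. Omit doses that precipitate, because the larvae would not receive the stated concentration.

3. Run both sources side by side for six days and score immotility. The cultured larvae confirm that the compound is working, so a weak response in sheep larvae can be interpreted.

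4. Find where sheep-larva immotility crosses 50% for each analogue. Do not apply the heartworm ratio, or one analogue's ratio, to the rest, as the shift may differ with species and compound.

5. Draft the full series to reach two to three logs above the cultured IC50, solubility permitting, with most doses near the top. Then move it to centre on the pilot crossing, downwards if necessary. Points on both sides of the midpoint are what make the IC50s comparable.

6. Where no usable dose stops half the larvae, enter the IC50 as greater than the highest one tested in solution. Leave these compounds unordered among themselves, since their bounds may reflect only solubility.

7. Send the chemists the sheep-larva ranking alongside the cultured values. Weak paralysis in a dish can coexist with efficacy in an animal, and the new order need not be the better predictor. Keep an otherwise promising analogue on the shortlist if this assay is the only mark against it.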